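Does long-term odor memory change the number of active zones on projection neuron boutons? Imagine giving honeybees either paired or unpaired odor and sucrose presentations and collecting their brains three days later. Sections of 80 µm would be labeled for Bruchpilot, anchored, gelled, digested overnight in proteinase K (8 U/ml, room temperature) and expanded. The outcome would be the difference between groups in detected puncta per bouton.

The usual approach is to stain once before gelation and count whatever is visible, but expanded tissue is generally dimmer, and faint active zones can go undetected.

To see why that matters, write the expected count as C = pA, where A is the true number and p is the fraction detected. A memory effect involving small, weakly labeled active zones can vanish if p is low for them. Detection depends on contrast, which depends on label density. A linear expansion E spreads the retained label over E³ times the volume, so even twofold expansion dilutes it eightfold.

Adding specific label should therefore help detection. Overnight proteinase K seems to rule that out, yet repeating the primary and secondary afterward improves the signal, an observation that has not gone beyond anecdote. Digestion may expose surviving epitopes, or new secondary may attach to anchored pieces of the first primary. Repeating both covers either possibility. The first staining must remain, because staining only after digestion has not been shown to suffice.

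The procedure follows from this. Stain, anchor, gel and digest normally. Wash, incubate again for two days in Bruchpilot antibody at 1:500, wash, and incubate for two days in secondary at 1:250, keeping both incubations at 4 °C. Then wash and expand.

A gain for this particular antibody is not assured, so use one untrained brain first. Prepare a once-stained gel, a gel with secondary repeated and a gel with both repeated. Since nonspecific binding also adds fluorescence, include a fourth with two rounds of secondary and no primary at any stage. Hold imaging settings and depth constant. Measure E for every gel, as it ranges from just over two to about four and a half, and compare background-subtracted mean intensity times E³.

Accept a gain only if the expected puncta brighten and the fourth gel stays dark. Give both training groups the full repeat if it is best, secondary alone if that equals it, and no extra round if specific signal fails to rise.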